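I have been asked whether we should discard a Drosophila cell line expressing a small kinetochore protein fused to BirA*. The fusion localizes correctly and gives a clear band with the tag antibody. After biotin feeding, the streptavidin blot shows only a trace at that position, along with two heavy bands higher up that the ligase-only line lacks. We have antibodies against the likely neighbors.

I would keep it. Band strength depends on how readily a protein accepts biotin as well as on amount and distance, so even the protein carrying the ligase can stay faint. Correct localization and labeling above background indicate a working construct.

I will identify the heavy bands by aligning antibody and streptavidin strips from one blot, then move the ligase onto one of those proteins. If that fusion labels other proteins well but barely marks our small one, our original bait is probably a poor substrate, and remaking the line is unlikely to help.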